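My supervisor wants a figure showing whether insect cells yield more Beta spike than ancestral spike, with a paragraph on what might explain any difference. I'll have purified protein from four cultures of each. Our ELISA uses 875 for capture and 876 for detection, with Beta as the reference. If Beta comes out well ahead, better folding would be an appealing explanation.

Beta would come out well ahead even if the yields were identical. On a Beta curve, this pair reports only about a quarter of the ancestral protein present, however well each antibody binds it separately. I'd be writing a folding story about an assay response. Four cultures won't help with that, since all four inherit the same factor, and their dilutions can still look perfectly linear.

So the figure needs two standards. I'll get intact ancestral and Beta spike from insect cells, purified and stored like my samples, and determine each concentration by A280. Both go on the same plate in duplicate dilution series, and each culture is read against its own variant. A separate preparation of each, also of known concentration, will let me confirm recovery.

Then I'll convert the results to yield per culture volume and plot those. If Beta still leads by more than the variation among cultures can explain, I'll discuss possible biological reasons. If the lead disappears, I'll report no detectable yield difference and leave folding out.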